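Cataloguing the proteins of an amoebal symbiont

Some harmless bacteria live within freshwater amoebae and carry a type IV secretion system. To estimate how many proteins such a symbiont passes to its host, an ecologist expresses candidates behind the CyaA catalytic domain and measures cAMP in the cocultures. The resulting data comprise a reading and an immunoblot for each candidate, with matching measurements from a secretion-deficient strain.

An immediate tally could undercount the repertoire by treating undeliverable fusions as non-substrates. Although recognition signals are commonly C-terminal, efficient export of some proteins occurs only when CyaA follows them. Neither abundance nor family membership predicts this, as related proteins may require opposite layouts. Each candidate should therefore be assayed as both CyaA–candidate and candidate–CyaA in matched vectors. Count it when either gives reproducible, secretion-dependent cAMP above background, and classify a single-layout negative as inconclusive. The frequency of such misses is unestablished, but comparing the two sets reveals it for the collection at hand.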